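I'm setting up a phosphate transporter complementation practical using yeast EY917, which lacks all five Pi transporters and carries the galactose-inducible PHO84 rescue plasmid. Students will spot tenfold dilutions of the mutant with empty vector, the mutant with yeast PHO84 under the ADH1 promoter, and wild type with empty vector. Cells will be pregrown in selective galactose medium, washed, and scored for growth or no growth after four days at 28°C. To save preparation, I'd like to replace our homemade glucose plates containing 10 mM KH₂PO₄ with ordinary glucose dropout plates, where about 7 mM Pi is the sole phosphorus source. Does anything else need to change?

The result your students need is that the empty-vector mutant fails while the other two grow, so the useful question is whether the new plates could shift any of those three outcomes.

The negative depends on glucose shutting off the galactose-driven PHO84 copy, and both recipes supply glucose. Going from 10 to about 7 mM phosphate will not make life easier for a strain without transporters, since any residual nonspecific uptake should, if anything, fall. A medium containing organic phosphorus could offer another way in, but you have said that Pi is the sole source, which rules that out.

For the complemented strain, 7 mM is still hundreds of times the concentration at which Pho84 is half saturated. Native PHO84 is repressed in high phosphate, but your copy runs from the ADH1 promoter, which is active on glucose. Some turnover of the protein at high phosphate is possible, but both recipes are well within that regime, so the swap adds no new obstacle. The wild type is simply growing on standard yeast medium. The plates may differ slightly in potassium or pH, but ordinary dropout medium has ample potassium and is acidic enough to suit a proton-coupled transporter.

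The mutant also arrives with a history, carrying Pho84 protein and stored polyphosphate from its galactose pregrowth. Washing removes neither, so it may divide a few times and leave a faint film in the densest spot. That would happen on your homemade plates too, and those reserves cannot sustain colonies down a tenfold dilution series. After four days, the contrast with real growth should be easy for students to score, and small differences in growth rate between the two positives will not affect a yes or no reading.

Go ahead with the ordinary glucose dropout plates, using the same plasmid selection as before. Nothing else needs to change.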